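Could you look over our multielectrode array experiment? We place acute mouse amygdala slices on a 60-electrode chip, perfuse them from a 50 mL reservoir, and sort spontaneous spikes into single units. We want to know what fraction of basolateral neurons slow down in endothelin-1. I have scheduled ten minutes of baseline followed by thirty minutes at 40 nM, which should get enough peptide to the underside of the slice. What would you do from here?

Acute slices contain blood vessels that can still contract, and endothelin-1 constricts them. In the amygdala, 1 nM or more destabilizes recordings and abolishes spikes, probably because the tissue moves. Spike sorting assumes that each neuron stays put relative to its electrode, so at 40 nM you could count displaced or injured cells as inhibited. Plan on about 200 pM, and let the vessels set the limit.

1. Dilute your stock serially to 100 nM. Add 25, 50 or 100 µL to the 50 mL reservoir for 50, 100 or 200 pM.
2. Pilot each dose on a fresh slice, imaging a large vessel near the electrodes before and during perfusion. Go lower if it narrows or the tissue shifts against the grid.
3. Keep the highest dose that leaves vessels unchanged and spike waveforms stable for 30 minutes. Expect partial slowing, and do not raise the dose to recruit more responders.
4. Compare firing rates with time-matched vehicle slices, and confirm that units which go quiet can still fire when stimulated. Calculate your responding fraction from these stable recordings.
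5. Test receptor dependence at the same dose, starting with the ETB blocker BQ-788 at 2 nM. Include the blocker alone, since it can increase firing.

The usual controls would not rescue the 40 nM design. Vehicle causes no constriction, and antagonists block vascular receptors too, so both could look convincing even if the loss of spikes were entirely mechanical.

The 200 pM figure rests on limited patch recordings and qualitative vessel observations, and the range from there to 1 nM is uncharacterized. Your imaging pilot will show whether it holds on the chip.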